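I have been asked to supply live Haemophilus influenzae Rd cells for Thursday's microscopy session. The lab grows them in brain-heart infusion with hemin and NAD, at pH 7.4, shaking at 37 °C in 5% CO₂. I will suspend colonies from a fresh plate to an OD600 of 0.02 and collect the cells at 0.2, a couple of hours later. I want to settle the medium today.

Does the broth need changing? It would matter for an 18-hour harvest, because these cells acidify their medium, and the accumulated acid probably kills many in stationary phase. For that job I would test starting values up to pH 9.0 and choose by plate counts at harvest. But I am collecting at OD 0.2, in early exponential growth. The cells will have made little acid and spent no time in exhausted broth, so extra base has nothing to protect them from. I will use the ordinary pH 7.4 broth.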